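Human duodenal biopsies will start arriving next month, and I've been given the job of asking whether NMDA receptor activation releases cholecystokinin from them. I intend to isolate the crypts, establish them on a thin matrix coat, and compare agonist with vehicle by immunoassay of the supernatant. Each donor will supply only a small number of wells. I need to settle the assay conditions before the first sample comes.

A secretion value comes from washing a well, letting the attached cells release hormone, and sampling the liquid above them. It therefore depends on how many crypts survive the washes in place. My instinct would be to remove Mg²⁺ to unblock the receptors, but adherent primary gut crypts can detach rapidly in such buffer. I can't assume the same for human duodenal cultures on our coating, so I'll check before risking a donor's whole plate.

First, I'll reserve replicate wells for the complete assay with either 0 or 1.2 mM MgCl₂, plus controls that stay in warm medium. I'll count attached crypts in the same fields at the start and the end. Both buffers need identical temperature, pH and pipetting. Failure of magnesium-dependent integrin binding is the most plausible explanation for detachment, but a chilled coat or alkaline drift could also account for it. My comparison can implicate magnesium, though it cannot identify the adhesion mechanism.

Should both sets hold, I'll verify viability and secretion and leave magnesium out. Should both fare worse than the medium controls, I'll sort out warmth, pH, coating or washing and test again.

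Loss confined to the zero wells means magnesium stays in. My first attempt will be 1.2 mM throughout washing and stimulation. With no established safe floor, I'll then compare 1.2, 0.6, 0.3 and 0.1 mM for attachment, viability and basal release. If every reduction fails, I'll try easing the block with modest KCl depolarization, adding equal KCl to vehicle wells because it is a secretory stimulus too. With magnesium present, many channels may remain blocked, so I won't read a flat response as an absence of receptors.

GLUTag cells would offer a magnesium-free route for GLP-1 work, but a mouse line won't answer a question about human cholecystokinin. I'll spend the first biopsy on attachment and adopt the lowest concentration that passes.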